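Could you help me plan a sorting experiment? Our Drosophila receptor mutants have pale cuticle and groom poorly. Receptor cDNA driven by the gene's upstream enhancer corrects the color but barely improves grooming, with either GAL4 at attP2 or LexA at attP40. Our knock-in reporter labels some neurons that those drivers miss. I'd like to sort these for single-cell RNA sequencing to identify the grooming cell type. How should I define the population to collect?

Your sort could discard the very neurons you want. It assumes that grooming stayed poor because the drivers missed cells, but a piece of the receptor's own regulatory DNA can cause a behavioral defect by itself while color is rescued perfectly. Both constructs carry that piece, so their agreement doesn't settle the matter. Here is what I would do before booking the sorter.

First, and most urgently, put each driver into flies with normal receptor function and no effector, at the copy number you used for rescue. Measure grooming and color separately against driver-free flies of the same background.

Second, if both groom badly, suspect the enhancer. A different enhancer in the same vector and landing site will help rule out the vector.

Third, plot your rescued mutants beside both the driver-only flies and wild type. If the driver already impairs grooming, your failed rescue gives no reason to exclude its neurons.

Fourth, obtain a preferably sparse driver from an unrelated gene that overlaps those neurons. Confirm the overlap with your knock-in reporter, and check that the driver leaves grooming and color alone.

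Fifth, run rescue and knockdown through it with unchanged effectors and no copy of the original construct. If grooming recovers fully, and knockdown impairs it, collect the reporter-positive cells within this new pattern. Check whether any lie outside the old pattern before crediting the shared ones.

Sixth, revisit any intersection or GAL80 subtraction built with an interfering fragment. It can still label cells, but it can't tell you which control grooming.

If the original drivers prove harmless, your proposed population becomes reasonable, although timing, dose, isoform, and background also deserve attention. This interference is documented for just one fragment and behavior, and its mechanism is unknown, but the crosses cost far less than sequencing the wrong cells.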